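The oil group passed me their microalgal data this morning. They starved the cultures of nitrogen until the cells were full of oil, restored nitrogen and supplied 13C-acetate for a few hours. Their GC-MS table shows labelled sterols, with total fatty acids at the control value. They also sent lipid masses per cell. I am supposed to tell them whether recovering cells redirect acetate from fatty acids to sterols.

My first thought was that so much oil should show plenty of label, but that is backwards. The oil was made before the tracer arrived, and it dilutes whatever comes afterwards. Fatty acids could be receiving more acetate than sterols and still read as background.

I will convert the lipid masses to carbon and divide an independent estimate of tracer carbon incorporation by each pool. I cannot get that estimate from the flat reading itself. If the expected excess is near the control scatter, I need 14C, for which natural background is negligible.

I would give starved and recovering cultures [1-14C]acetate at matched acetate concentration and illumination. After extraction and transesterification, I would separate methyl esters and sterols by thin-layer chromatography. Each band's dpm divided by medium dpm per nmol gives acetate retained, which I can express per hour and per cell.

I have not shown that dilution explains this table. I will check whether the radiolabel result fits beneath the 13C detection limit multiplied by pool carbon, in matching units. Until then, redirection is unproven.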